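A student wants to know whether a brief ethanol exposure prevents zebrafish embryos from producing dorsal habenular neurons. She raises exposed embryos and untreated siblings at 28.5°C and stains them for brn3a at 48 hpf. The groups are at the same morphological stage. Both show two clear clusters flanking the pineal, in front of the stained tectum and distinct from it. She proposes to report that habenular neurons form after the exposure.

**When can paired epithalamic patches give false reassurance?**

They can do so with cxcr4b at around 28 hpf, when most of the signal belongs to pineal neurons that may persist without any habenular progenitors.

**Does that concern apply to her embryos?**

It does not. She used brn3a at 48 hpf, which identifies post-mitotic habenular neurons, and her clusters lie clear of both pineal and tectum.

**How should she proceed?**

She should tally the left and right clusters as usual and report that dorsal habenular neurons form under this exposure.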